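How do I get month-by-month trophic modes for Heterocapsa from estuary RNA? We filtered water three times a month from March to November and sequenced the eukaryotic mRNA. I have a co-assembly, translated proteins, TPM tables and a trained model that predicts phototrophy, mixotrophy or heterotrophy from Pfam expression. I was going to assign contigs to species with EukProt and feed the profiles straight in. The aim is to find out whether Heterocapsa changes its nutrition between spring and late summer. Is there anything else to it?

Do the species assignment twice, once with EukProt and once with another database such as PhyloDB, and carry both versions through to the end. That choice alone can decide whether you see a seasonal change. Your model receives only the transcripts that the reference recognised, and it cannot tell an unmatched gene from an unexpressed one. Bootstrapping reads or adjusting thresholds within EukProt won't reveal what EukProt lacks.

Before searching, look up your species in both databases and add transcriptomes for local taxa they omit. See whether their Heterocapsa entries come from the same transcriptomes, because agreement then tells you less. Run the two searches with matching parameters. You can start with best hits above 90% identity, although that threshold has not been validated.

Next, tabulate Pfam expression for every combination of species, sample and database. Restrict it to the model's features, set absent ones to zero, and transform it with the original training scaler. Leave out profiles that fail the model's completeness requirement, such as more than 800 expressed Pfams. Let each month's samples vote, separately for each database.

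Plot the two series together, with different symbols for "disagree" and "not enough data". If only one shows a switch, call it unresolved and look at which contigs and model features differ between the bins.

Then check the biology, including where the series agree. Add up TPM per KEGG pathway inside each bin, and compare photosynthesis and carbon fixation with digestion, fatty acid degradation and autophagy over the months. Distrust a phototrophic label with hardly any photosynthesis transcripts, or any label that contradicts what is known about the species. Catabolism alone doesn't prove feeding, and getting no mixotrophic calls doesn't rule out mixotrophy.

Report a predicted change only if it passes both checks, and measure ingestion to confirm it. Evidence on how often databases disagree is thin, so your own comparison is your best guide.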